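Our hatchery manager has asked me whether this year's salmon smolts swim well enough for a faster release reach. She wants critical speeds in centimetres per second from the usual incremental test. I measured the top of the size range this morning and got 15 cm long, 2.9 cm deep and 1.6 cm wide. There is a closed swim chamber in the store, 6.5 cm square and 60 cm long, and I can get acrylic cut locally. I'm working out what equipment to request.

I'll start with how much of the opening a smolt would fill. Treating the body as an ellipse, I get π × 2.9 × 1.6 / 4 = 3.64 cm², against about 42 cm² for the stored chamber. That is almost 9%.

It's tempting to accept anything below 10%, but I could end up reporting only three quarters to four fifths of what these fish can do, and we might reject a suitable reach. Water squeezes past the body, and confined fish tend to substitute quick beats and bursts for broad strokes. Seeing the tail miss the walls wouldn't reassure me.

Could I fix it on paper? The standard multiplier is 1 + 0.4(L/T)b^1.5, with L for length, T for thickness and b for the fraction blocked. It adds under a tenth here, leaving most of such a deficit.

So I'll request a chamber sized for 2%. Its side is √(3.64/0.02), rounded up to 14 cm, and keeping the 60 cm length gives four body lengths. My budget option is 9 cm, just below 5%. Neither target is established for salmon, so before trusting the cheaper one I'd swim matched smolts in both sizes, separately calibrated, under the same steps and stopping rule.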